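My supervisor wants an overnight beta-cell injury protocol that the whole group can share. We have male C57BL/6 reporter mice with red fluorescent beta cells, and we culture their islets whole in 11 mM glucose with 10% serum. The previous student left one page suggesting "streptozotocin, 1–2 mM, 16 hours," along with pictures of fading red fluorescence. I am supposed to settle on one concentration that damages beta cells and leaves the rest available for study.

I should titrate with vehicle, 0.5, 1.0 and 1.5 mM, measuring non-beta survival alongside beta survival. That inherited range probably spans both selective injury, near 1 mM, and almost complete islet death, by 1.5 mM. Neither GLUT2 uptake nor fading fluorescence tells me the neighbors survive. The evidence for those boundaries is thin, so I will repeat this across isolations.

After a 24–48 hour rest, each group of 70–100 islets gets fresh drug for 16 hours. I will image them, trypsinize them, return their supernatant, and run them with a bright viability dye and beads to check recovery. Dead cells lose their label, so they form one unassigned group. Excluding debris, I will calculate living beta and living non-beta percentages out of all cells, dead included, then divide each by its vehicle value.

The protocol gets a dose that reduces the beta ratio and keeps the non-beta ratio around one. I will also test 1.5 mM with 10 micromolar olaparib, present from three hours beforehand. Rescue would argue against rough handling as the cause of wholesale death.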